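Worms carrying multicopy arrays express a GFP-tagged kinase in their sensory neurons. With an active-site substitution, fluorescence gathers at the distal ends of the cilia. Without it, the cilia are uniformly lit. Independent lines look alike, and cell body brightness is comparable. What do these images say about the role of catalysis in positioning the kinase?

Concluding that catalysis prevents distal accumulation could assign the kinase a phenotype that requires GFP. Suppose activity limits delivery. The mutant then reaches higher local concentrations, where weak GFP self-association could retain it. Wild type escapes despite its identical tag and comparable cell body brightness, and every line repeats the pattern.

It follows that the tag must vary. Rebuild both versions with an unrelated monomer such as mCherry, and compare all four at similar expression. Interpret accumulation that appears with both tags. If they disagree, stain the untagged mutant to decide.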